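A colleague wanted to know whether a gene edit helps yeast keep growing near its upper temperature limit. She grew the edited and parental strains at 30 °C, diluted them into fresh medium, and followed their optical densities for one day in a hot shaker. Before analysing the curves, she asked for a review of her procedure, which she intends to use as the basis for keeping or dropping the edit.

This run cannot justify dropping the edit, because a real benefit may remain invisible through the first day or two of heat. She should carry five independent lineages of each strain through about seven passages at the test temperature, reading OD600 every 24 hours and then diluting to 0.1 in fresh medium. An early tie is no reason to stop. The comparison that matters is between 24-hour densities after both strains have levelled off. How long that takes is not well established, so she should plot each passage and add more if the densities keep moving.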